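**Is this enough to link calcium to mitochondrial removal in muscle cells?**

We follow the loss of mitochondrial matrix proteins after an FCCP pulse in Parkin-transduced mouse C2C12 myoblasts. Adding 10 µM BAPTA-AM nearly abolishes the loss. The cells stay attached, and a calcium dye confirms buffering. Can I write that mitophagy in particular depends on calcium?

**Best answer:** Check autophagic flux before writing that. Your dose can halt autophagy as a whole, preserving mitochondria regardless of any dedicated calcium signal. Attachment and buffering won't expose this.

Run 0, 2.5, 5 and 10 µM, with and without FCCP. For each, subtract normalized LC3-II without bafilomycin A1 from LC3-II with it (200 nM, about 2 h). Your claim needs a dose that preserves this difference yet still slows protein loss. Parkin-expressing RPE1 cells offer such a window around 5 µM, but myoblasts may have a different one, or none.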